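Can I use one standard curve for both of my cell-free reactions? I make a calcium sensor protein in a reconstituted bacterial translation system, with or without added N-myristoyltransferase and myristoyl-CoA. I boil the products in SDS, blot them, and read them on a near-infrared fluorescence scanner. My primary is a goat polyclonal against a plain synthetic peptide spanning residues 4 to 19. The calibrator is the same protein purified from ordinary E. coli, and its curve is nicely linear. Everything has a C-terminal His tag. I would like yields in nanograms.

Use the His tag for that curve. Ordinary E. coli lacks the transferase, so your calibrator only shows how the goat serum responds to unmyristoylated protein. The reaction containing the enzyme could give a faint band, or none, despite an excellent yield. Myristate on Gly2 can hinder recognition of a neighboring epitope, and boiling, using a polyclonal and starting the peptide at residue 4 do not rule that out. A fluorescence scanner is as vulnerable as film, since both record only the antibody that bound.

Evidence for this effect is narrow, so your serum may be fine. Your second channel makes it easy to find out. Confirm complete modification of one preparation by intact mass, looking for a gain of 210 Da. Run dilutions of it beside your calibrator, with the goat serum in one channel and anti-His in the other. Within the linear range, divide serum signal by tag signal, then divide the modified preparation's ratio by the calibrator's. A value near one permits a shared serum curve. A value near zero means the serum counts essentially only unmodified product.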